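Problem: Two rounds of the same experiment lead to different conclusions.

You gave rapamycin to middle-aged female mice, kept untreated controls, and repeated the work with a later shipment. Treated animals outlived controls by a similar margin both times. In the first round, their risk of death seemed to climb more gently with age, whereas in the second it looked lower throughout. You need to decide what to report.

Most people first pick the round with the smaller P value. That value ignores differences between cohorts, and shifts in early deaths can move a benefit between Gompertz slope and baseline.

Instead, fit a·exp(bt) to each round's arms from first dosing. Compare treatment effects on slope using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then do so for log baseline. Values beyond about ±2 indicate disagreement. Report the hazard ratios and curves, and withhold classification until similar effects recur independently. These rounds alone cannot separate husbandry effects from fitting artifacts.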